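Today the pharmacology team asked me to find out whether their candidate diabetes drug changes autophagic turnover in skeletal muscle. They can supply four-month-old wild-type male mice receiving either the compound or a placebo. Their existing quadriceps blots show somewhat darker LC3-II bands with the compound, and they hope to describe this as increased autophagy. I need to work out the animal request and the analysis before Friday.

Darker bands could equally reflect stalled clearance. I need to measure how much LC3-II builds up when I restrict clearance myself, using colchicine.

Everything depends on seeing that buildup in control animals. Fed mice usually show it, yet reports are inconsistent for unknown reasons. I am also adapting a genotype comparison in tibialis anterior to a drug study in quadriceps, so I will test it here first.

1. I will pilot colchicine against vehicle in fed placebo mice, injecting 0.4 mg/kg intraperitoneally at hours 0 and 24 and collecting muscle at hour 48. The scatter will determine my animal numbers, as five per group would catch only a big effect.
2. Given a clear increase, I will request four fed groups, crossing compound or placebo with colchicine or vehicle. I will also check that the two drugs are tolerated together.
3. Given no increase, or if the team wants induced flux, I will add the same four groups with food withdrawn during colchicine treatment. Fasting drives autophagosome formation while removal is held back. The dose stays put, because mice can die at 0.6 mg/kg.
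4. Before any fasting, I will get specific approval. A 48-hour fast can take off roughly 20% of body weight and reach humane endpoints, and a diabetes drug adds concern about low blood glucose. With water available and frequent checks, I will find the shortest fast that permits accumulation.
5. I will blot compound and placebo samples side by side at 100 µg per lane and normalize to a loading control.
6. For each treatment and diet, I will compute flux as mean LC3-II with colchicine minus mean LC3-II with vehicle, then test the compound-by-colchicine interaction within that diet.
7. I will back up a difference with vesicle counts by electron microscopy and check transcription with LC3 mRNA. Fasting can raise p62, so that marker cannot stand alone.

If fed controls stay flat, I will tell the team that the basal question remains open. An effect in fasted mice supports a claim only about induced flux.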